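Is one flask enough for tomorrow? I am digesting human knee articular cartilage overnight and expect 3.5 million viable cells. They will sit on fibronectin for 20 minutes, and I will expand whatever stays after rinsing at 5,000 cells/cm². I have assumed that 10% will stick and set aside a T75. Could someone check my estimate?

Assuming 10% is customary, but it can fall fivefold short with human nasal septum. There, about half the cells can attach, without better growth or matrix than unsorted cells, so attached, unattached and unsorted populations need comparing.

Your tissue is articular, which is where the 10% figure comes from, so keep your estimate. Multiplying 3.5 million by 0.10 gives 350,000 cells, and dividing by 5,000 gives 70 cm². One T75 covers that. Results vary between laboratories, so confirm the number under the microscope after rinsing.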